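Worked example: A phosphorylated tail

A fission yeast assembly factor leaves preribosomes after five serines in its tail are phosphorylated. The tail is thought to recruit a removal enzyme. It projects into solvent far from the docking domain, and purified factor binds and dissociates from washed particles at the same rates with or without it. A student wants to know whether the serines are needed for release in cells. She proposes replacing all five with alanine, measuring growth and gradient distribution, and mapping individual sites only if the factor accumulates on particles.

Her plan is sound. Replacing an entire cluster can mislead when the serines also help hold the protein on its partner. The extra substitutions may then loosen binding, allow departure without phosphorylation and hide a defect that a partial mutant would expose. Where that is plausible, subsets belong in the first experiment.

Here, the tail is remote from the interface, and removing it changes neither association nor dissociation. It supplies no grip for the alanines to weaken. The five-site mutant is therefore the economical first test, and it has the advantage of removing any redundancy among the sites.

She should express it from the native locus, confirm normal protein abundance, and compare its growth and particle-bound fraction with wild type. If it is retained, she should check for delayed rRNA maturation, try a glutamate version and then narrow down the responsible serines. If it behaves normally, she should check for remaining phosphorylation elsewhere in the protein before drawing broader conclusions. She has no particular reason to expect a smaller mutant to uncover a hidden block.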